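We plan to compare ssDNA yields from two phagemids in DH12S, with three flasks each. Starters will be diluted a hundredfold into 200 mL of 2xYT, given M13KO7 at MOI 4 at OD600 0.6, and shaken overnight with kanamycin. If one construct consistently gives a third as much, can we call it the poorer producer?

**Best answer:** That hundredfold expansion resembles asking a few treated cells to pass production to many descendants, which can fail, possibly because the activity fades with division. With this host and helper, diluting infected cultures can erase the yield, although labs report mixed results and anyone doing so should check on a gel.

That requires the cells to be infected before they are expanded. Yours meet the helper afterwards, so the dilution cannot have biased either construct's infected population.

So yes, it is the poorer producer under these conditions. Yield can follow the number of cells initially infected, and you match that number, near the plateau. Go ahead with 200 mL at 0.6, about 4 × 10¹¹ pfu per flask, and undiluted overnight growth.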